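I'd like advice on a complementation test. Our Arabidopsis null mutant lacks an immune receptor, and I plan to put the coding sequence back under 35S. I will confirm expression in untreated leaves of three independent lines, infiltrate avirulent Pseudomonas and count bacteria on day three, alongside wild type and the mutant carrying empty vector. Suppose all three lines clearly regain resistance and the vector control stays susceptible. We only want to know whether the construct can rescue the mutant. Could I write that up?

You could. Expression during infection matters when you call a line an overexpressor or interpret a missing effect. A day or so after Pseudomonas goes in, 35S output may be lower, unchanged or higher, with different labs seeing different things. Those claims therefore need your own measurements in infected transgenic and wild-type leaves, both early and on counting day.

A clear rescue of a null mutant already shows that the construct supplied enough product, whatever happened to its level. Run the counts as planned and, if resistance returns, report that the construct complements the mutant.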